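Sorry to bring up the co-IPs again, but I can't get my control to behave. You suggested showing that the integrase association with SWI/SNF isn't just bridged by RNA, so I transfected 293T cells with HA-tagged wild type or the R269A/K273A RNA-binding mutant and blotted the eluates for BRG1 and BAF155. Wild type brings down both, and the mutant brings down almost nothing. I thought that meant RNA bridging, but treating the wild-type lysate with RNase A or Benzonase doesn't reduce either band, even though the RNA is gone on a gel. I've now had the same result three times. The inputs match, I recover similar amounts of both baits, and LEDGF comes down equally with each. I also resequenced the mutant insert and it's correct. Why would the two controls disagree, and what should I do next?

Most likely both controls are right: the association doesn't need RNA, and the mutation also disrupts a protein contact. Integrase's C-terminal domain binds the SWI/SNF subunit INI1 through a surface overlapping its RNA-binding site, so losing INI1 would lose BRG1 and BAF155 too. LEDGF binds mainly the catalytic core and wouldn't report that defect. The mutant therefore isn't a clean test of bridging, and I'd trust the nucleases.

1. Blot your existing eluates for INI1. I'd expect it with wild type, with or without nuclease, but not with the mutant. If the mutant retains it, suspect a contact with another subunit.

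2. Compare purified wild-type and mutant integrase on GST-INI1 beads, with a GST-only control. Nuclease-treat and wash both proteins with 1 M NaCl during purification, aiming for an A260/A280 near 0.6. Binding by wild type alone would show a direct contact that depends on those residues.

3. If both bind equally, consider protected nucleic acid or altered localization in cells. Repeat the co-IP with 50 µg/mL ethidium bromide to disrupt DNA-mediated association, and compare the baits' nuclear levels.

You needn't repeat the same experiment a fourth time. You can already describe the association as nuclease-resistant and disrupted by R269A/K273A, reserving "direct" for the purified-protein result.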